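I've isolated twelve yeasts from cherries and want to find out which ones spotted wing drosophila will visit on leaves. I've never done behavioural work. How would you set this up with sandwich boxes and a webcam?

I'd give the flies a choice between one yeast droplet and one plain agar droplet in each box, film from above, and count visits to each. Flies can visit even plain gel far more than water, so beating water alone is weak evidence of attraction. Practise first with baker's yeast against agar, and agar against agar, to check that you can detect a preference and have no side bias. Also run agar against water to measure the blank's own pull.

- Grow all the yeasts alike, for example for 48 hours in YPD broth at 25 °C. Spin down, wash and resuspend them in sterile water to the same milky optical density, because broth attracts flies itself.
- For the blank, try 1 to 2% agar boiled in water and dispensed warm, checking that droplets stay raised for two hours.
- Use mated females aged four to eight days, recognisable by their serrated ovipositor and unspotted wings. Sort them at least a day ahead, then starve them for 16 hours with wet cotton wool.
- Give each box a clear lid, mesh side vents and damp filter paper. Add two similar, rinsed, unsprayed cherry or bramble leaves about 8 cm apart, with a 20 µl droplet on each, alternating the yeast side between boxes.
- Fix the webcam over four boxes, check that you can see individual flies, and lock focus and exposure. Diffuse light from both sides limits glare.
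- Add ten flies per box with an aspirator and film for two hours at 22 to 24 °C. Use fresh flies and leaves each time, and wash boxes with unscented detergent.

Aim for six boxes per yeast, each on a different day, in random order. At two sessions daily, that is nine days of filming.

Count a visit whenever a fly touches a droplet or its dried residue for at least two seconds, ideally without knowing which yeast it is. If that is too slow, count flies at each droplet in one frame per minute. Rank yeasts by yeast counts minus agar counts, treating each box as one replicate, then retest the best three with about fifteen boxes each. If their droplets dry early, test those three against water too, since agar outlasts them.

If even baker's yeast gets few visits, washed cells may be producing too little odour. Switch to cultures grown in sterile cherry juice, with uninoculated juice as the control.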